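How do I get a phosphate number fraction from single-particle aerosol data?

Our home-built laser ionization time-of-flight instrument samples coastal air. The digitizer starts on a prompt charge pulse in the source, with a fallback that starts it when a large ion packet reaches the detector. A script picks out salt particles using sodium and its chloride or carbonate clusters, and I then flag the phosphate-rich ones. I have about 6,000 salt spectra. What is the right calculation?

Most people would discard the noisy spectra, confirm that the phosphate peaks are in range, and divide the flagged count by what remains. However, a clean spectrum can still be missing its beginning. Your fallback omits the triggering ion and everything lighter, and in salt particles that ion will usually be Na⁺. Your script can rescue chloride and carbonate particles through their clusters. Phosphate particles without those clusters may never have reached your list of 6,000.

The remedy is to compare particles only among records started by the source pulse.

1. Label every record by its start mode. If the headers lack this, look at whether the early lines, including 23 u, were captured. Count each subtype in each mode.

2. Work out the share f of salt records started by the source pulse. Were mode irrelevant, all k phosphate records would land in that group with probability f^k. If a few fall outside it, calculate the binomial probability of at least as many landing inside as you observed.

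3. Given a strong association, remove fallback records from both numerator and denominator. With k phosphate records among the N salt records left, p = k/N and its standard error is √[p(1−p)/N]. Use an exact binomial interval when counts are small. If half your salt records remain and they include every phosphate, the estimate doubles.

4. Recount chloride and carbonate particles in that same group before forming any ratios.

5. Quote the pooled fraction too, as a conservative low value, and see whether your interpretation holds with it.

The idea rests on a handful of spacecraft dust events, so verify it on your instrument. Cut complete records just above sodium and rerun the script, then search rejected fallback records for phosphate. If recognition is equally good in both modes, pooling is fine. Bear in mind that the restricted value will be too high if phosphate particles are better at setting off the source trigger.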